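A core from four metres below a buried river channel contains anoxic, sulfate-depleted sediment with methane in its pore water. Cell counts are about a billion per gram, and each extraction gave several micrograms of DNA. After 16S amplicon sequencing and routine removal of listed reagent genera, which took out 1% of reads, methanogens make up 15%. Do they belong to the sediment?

Reads come from sample templates, S, and introduced templates, C, so the introduced share is roughly C/(S + C). When S is tiny, that share can be large. Methanogens can be part of it and slip past lists drawn from bacterial surveys, so residence then requires sequenced controls that detect archaea.

Here, a billion cells per gram makes S overwhelm reagent traces, which cannot plausibly supply 15% of reads. Filtering multiplied that share by only 1/0.99. Report the methanogens as members of the sediment community and proceed as usual.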